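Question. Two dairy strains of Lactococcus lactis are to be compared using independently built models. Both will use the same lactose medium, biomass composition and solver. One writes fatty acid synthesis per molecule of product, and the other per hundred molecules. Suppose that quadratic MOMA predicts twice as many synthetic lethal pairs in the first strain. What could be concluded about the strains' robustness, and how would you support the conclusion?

Model answer. The comparison applies one formula to two descriptions that count the same process in different units. When a formula adds terms without converting them, changing a unit changes the importance of that term. Two analyses that appear identical are then solving different problems.

For equal fatty acid production, the second model's fluxes are a hundred times smaller, so their squared changes count ten thousand times less. Its mutants can alter this pathway almost freely, while those of the first are pushed to adjust elsewhere. The direction of the effect on growth cannot be foreseen. In yeast models, scaling alone can shift synthetic lethal counts about twofold or more, so it is a credible suspect here, though its size in Lactococcus needs checking. Calling the first strain more fragile could confuse its curator's habits with its biology.

Nothing about robustness follows yet, because objectives summed over fluxes can assign different lethal pairs even to identical chemistry. Repeat both screens using metabolite turnover, which removes that dependence. Divide reversible reactions into forward and backward parts, calculate total production for each intracellular metabolite, and minimize the summed absolute differences from the corresponding wild type. To verify the implementation, multiply several reactions by 100 and divide their bounds and reference fluxes by 100. Growth and optimal distance should be unchanged. Only then compare the counts, repeating with other equally well-fitting references to see whether any gap persists.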